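Tagging a protein with green fluorescent protein (GFP) is meant to reveal where it lives. In leaf cells, however, chloroplasts can show a green rim with no tag present, giving the protein a false address. Identically imaged untagged cells expose the mistake.

Insect anatomists meet a similar difficulty when mapping resilin, an elastic protein, by its blue fluorescence. In thick jumping springs the surrounding cuticle also glows blue, so counting blue regions tends to overestimate the protein. In both cases, the specimen contributes to a reading credited entirely to the target.

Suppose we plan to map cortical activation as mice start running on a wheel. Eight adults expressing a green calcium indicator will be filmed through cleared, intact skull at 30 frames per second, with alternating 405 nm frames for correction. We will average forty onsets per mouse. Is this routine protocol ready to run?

Here too, light crosses material with optical properties of its own, and any change in that material will be booked to the target. Blood takes the place of chloroplast and cuticle, although it absorbs light instead of adding it. Less blood means a brighter image, which would be read as neural activity. Sorting light by its emitter will not help, because the altered light comes from the indicator itself.

The protocol needs another group. Through cleared skull, even calcium-insensitive GFP can brighten quickly at running onset, possibly because vessels constrict, and then dim slowly. This inflates early activation and mimics later suppression, and 405 nm correction cannot be assumed to remove it.

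Image GFP-only mice with matching surgery, expression pattern, optics and running speeds. Process them identically, check that their corrected traces are flat both early and late, and claim activity only where the indicator clearly exceeds them. Replace the skull with glass if possible. That largely removes the fast artifact, but the slow one remains, so keep the controls.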